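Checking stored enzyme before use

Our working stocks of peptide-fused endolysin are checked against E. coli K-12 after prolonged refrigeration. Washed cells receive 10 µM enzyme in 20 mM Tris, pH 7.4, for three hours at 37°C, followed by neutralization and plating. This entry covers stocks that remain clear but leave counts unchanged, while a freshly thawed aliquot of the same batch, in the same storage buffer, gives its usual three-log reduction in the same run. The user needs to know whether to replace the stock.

An untested fusion that fails in one buffer deserves a comparison across buffers, pH values and exposure times, because the assay solution may be masking its activity. Here the same protein kills the same cells in the same solution. The conditions demonstrably permit killing, so the ordinary reading holds: the refrigerated stock has lost potency.

1. Check that the enzyme-free control retained its starting count, since both aliquots are judged against it.
2. Work out log10(control CFU/treated CFU) for the working stock and the thawed aliquot. This records the size of the loss on a common scale.
3. Review the volumes added, and repeat the same assay once if a pipetting error is plausible. A missed addition would look identical to a spoiled stock.
4. Discard the failed stock and replace it from the freezer. Searching other buffers is unnecessary, because the stock must perform in the established assay.
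5. Log its age and storage history, so that the lab can set a sensible shelf life. Record the failure against that tube alone, as the construct itself still works.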